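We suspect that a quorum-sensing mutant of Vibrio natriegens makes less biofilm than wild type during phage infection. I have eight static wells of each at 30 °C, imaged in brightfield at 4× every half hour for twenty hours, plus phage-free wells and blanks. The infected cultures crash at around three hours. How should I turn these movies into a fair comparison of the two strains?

First repeat the run with a strain whose essential matrix synthesis genes are deleted, with and without phage. Lysis can drive matrix-poor cells into big aggregates that wild type does not form. Scoring everything dark would credit those to your mutant and could conceal its defect, and your current controls may never reveal them. This is not known to happen in every species, so let the infected null show you.

Invert the frames, normalize local contrast, blur with a Gaussian, use one threshold and median-filter the result. Compare object sizes through time, then cap object area so that the null's aggregates are rejected and mature wild-type colonies pass. Use that cap in all wells, add up the inverted intensity that remains and record the aggregates separately.

On wells you set aside, check that the infected null is near zero and that fused wild-type colonies and small mutant colonies still count. Try neighboring caps, and confirm the difference with a matrix reporter. If growth is confluent or the sizes overlap, measure labeled matrix instead.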